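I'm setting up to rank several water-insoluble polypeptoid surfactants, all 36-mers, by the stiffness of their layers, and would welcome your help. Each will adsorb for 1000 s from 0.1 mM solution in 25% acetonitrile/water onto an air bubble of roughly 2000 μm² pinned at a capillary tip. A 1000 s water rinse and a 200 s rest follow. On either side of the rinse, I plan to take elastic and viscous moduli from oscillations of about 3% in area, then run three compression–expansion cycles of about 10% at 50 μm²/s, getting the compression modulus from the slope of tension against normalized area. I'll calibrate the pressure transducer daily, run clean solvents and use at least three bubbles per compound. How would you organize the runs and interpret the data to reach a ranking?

Before rinsing, acetonitrile and exchange with dissolved polypeptoid both affect the response. Afterward, you have the retained layer in water, which is the cleaner comparison.

Could the compressions themselves permanently change that layer? They would have to drive collapse or lasting rearrangement, which is unlikely with a modest 10% area change over about 4 s, followed by re-expansion. Every compound gets the same history, and your three cycles would reveal such a change as shifting slopes or baseline tension, so keep the protocol.

Interleave compounds in random order across days at one temperature, using a fresh bubble and full adsorption sequence for each replicate. Keep oscillation frequencies identical. Fit tension against A/A₀ over the same range, averaging cycles within each bubble. The slope should roughly match the elastic modulus near 0.1 Hz if the response is linear and mainly elastic.

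Rank by mean post-rinse compression modulus, with the oscillatory elastic modulus as corroboration. Report surface pressure, viscous modulus and pre-rinse values alongside, and treat differences within bubble-to-bubble uncertainty as ties.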